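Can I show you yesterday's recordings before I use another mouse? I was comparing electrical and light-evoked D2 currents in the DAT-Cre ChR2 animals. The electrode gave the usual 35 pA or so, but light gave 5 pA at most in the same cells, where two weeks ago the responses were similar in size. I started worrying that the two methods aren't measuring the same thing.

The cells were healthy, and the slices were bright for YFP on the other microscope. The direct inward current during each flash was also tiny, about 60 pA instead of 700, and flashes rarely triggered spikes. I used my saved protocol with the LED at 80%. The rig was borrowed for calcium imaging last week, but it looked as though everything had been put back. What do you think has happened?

My bet is that too little blue light is reaching the slice. Normal electrical responses show that release and D2 signalling work, while the tiny photocurrent explains the missing spikes. Check these before using another mouse:

1. Look for a leftover neutral density filter, swapped cube, closed diaphragm or loose light guide.
2. Check the LED driver's current limit and control mode, since 80% may now mean less output.
3. Measure power under the objective. Roughly 5 to 10 mW/mm² at 470 nm is usually ample. Without a meter, compare a fluorescent slide with earlier images at identical settings.

If power and pulse duration are normal, centre the spot and test a slice on another rig to check for weak ChR2 expression. Once you're back near 700 pA, record the power and repeat your comparison.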